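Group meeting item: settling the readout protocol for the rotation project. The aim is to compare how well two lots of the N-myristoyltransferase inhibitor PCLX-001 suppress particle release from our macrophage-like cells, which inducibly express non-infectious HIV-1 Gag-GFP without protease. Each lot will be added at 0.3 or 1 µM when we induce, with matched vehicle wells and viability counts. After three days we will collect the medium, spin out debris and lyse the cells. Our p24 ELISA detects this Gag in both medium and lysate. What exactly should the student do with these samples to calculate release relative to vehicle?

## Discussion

The usual calculation is medium p24 divided by medium plus lysate p24, normalised to vehicle. That corrects for differences in expression and cell number, and dosing at induction leaves little previously myristoylated Gag to worry about. It does assume, though, that the ELISA signal means the same thing in treated and vehicle wells.

Blocking myristoylation changes Gag's physical state. Vehicle cells should put much of it into assembled particles, while treated cells should accumulate more soluble Gag. Without protease, the particles keep an immature lattice that can survive the mild detergent in ELISA buffers and hide capsid epitopes. Detecting Gag in both fractions doesn't establish equal recovery. Vehicle particles could be undercounted while soluble Gag is read efficiently.

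That matters especially in the medium. Over three days, even a little cell death could spill soluble Gag, which a debris spin won't remove. Viability counts will catch gross toxicity, but could miss enough leakage to rival a small particle signal. Together these effects could make a working inhibitor look weak, or even appear to increase release. I'm fairly confident of the risk, but not its size. Retention of particles in macrophage compartments worries me less, since those are properly counted as unreleased.

I would therefore have the student pellet a known volume of clarified medium through 20 percent sucrose, at about 100,000 g for 90 minutes, to separate particles from free Gag. Then heat the pellets and cell lysates identically in about 1 percent SDS, and dilute them into ELISA buffer until the SDS is tolerated, with standards treated the same way to confirm that detection survives.

After converting to total amounts per well, calculate release as pellet Gag divided by pellet plus cellular Gag. Divide by the matched vehicle value, and compare the two lots at each dose.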